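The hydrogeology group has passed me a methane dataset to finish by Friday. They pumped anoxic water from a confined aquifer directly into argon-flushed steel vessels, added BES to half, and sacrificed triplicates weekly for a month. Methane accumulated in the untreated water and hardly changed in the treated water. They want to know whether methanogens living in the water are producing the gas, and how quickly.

Most people would start by taking the treated rate away from the untreated rate. Is there any reason I shouldn't?

The case that would worry me is lit, oxygenated water. There BES can drive additional methane production, perhaps through phototrophs, so the difference mixes stimulation with inhibition. These samples came out of the ground anoxic and went straight into opaque vessels under argon. Neither the source nor the incubation supplies those conditions, and I can go ahead with the standard analysis.

I'll calculate total methane per vessel, including any headspace, and divide by water volume. Then I'll check linearity and regress methane on time, treatment and their interaction. The interaction gives me the difference between slopes and its confidence interval. Control minus BES is my estimate of methanogenic production, and dividing by the control slope gives its share.

Incomplete inhibition would make that estimate low, but the nearly flat treated series leaves little room for it. On Friday I'll report that methanogens account for most of the production, with the rate stated for these incubation conditions.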